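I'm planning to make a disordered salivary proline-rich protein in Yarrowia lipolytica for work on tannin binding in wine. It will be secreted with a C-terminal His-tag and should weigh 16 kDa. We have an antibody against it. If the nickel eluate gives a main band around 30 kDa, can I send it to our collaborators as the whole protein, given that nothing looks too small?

Confirm both ends before you ship it. When yeast secretes a disordered protein, fragments slowed by O-linked mannose can look larger than the entire chain, and nickel resin can recover pieces that have lost their tag, even in guanidine.

Blot the reduced eluate with your antibody and with anti-His, next to a similar quantity of tagged control. Then have the 30 kDa band and any other major bands N-terminally sequenced. If your band carries the tag and shows just the intended start, send it as the whole protein.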